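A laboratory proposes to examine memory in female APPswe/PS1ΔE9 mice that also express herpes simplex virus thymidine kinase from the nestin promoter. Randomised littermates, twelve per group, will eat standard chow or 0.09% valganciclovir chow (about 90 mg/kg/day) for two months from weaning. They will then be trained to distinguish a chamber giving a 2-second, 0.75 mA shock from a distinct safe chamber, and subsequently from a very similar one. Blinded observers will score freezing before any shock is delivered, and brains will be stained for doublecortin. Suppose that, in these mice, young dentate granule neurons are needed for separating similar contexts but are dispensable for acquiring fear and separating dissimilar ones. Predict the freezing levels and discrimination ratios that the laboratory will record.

A misleading result could arise because every mouse carries thymidine kinase, so drug exposure and neuronal ablation always occur together. Doublecortin staining would confirm the loss of young neurons without showing that this loss caused the behaviour. Valganciclovir can suppress bone marrow at sufficient exposure, and a sick or sluggish mouse might freeze differently.

However, ganciclovir is activated far more efficiently by the viral kinase than by mouse enzymes, and roughly 90 mg/kg/day in chow is within the range ordinarily tolerated by mice. To imitate the predicted effect, toxicity would also have to spare fear acquisition and easy discrimination while substantially impairing difficult discrimination. General malaise or altered movement should show up in baseline freezing or the distinct chambers too. A subtle selective effect is possible but unlikely, and drug-fed littermates lacking the kinase would test it directly.

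Another possibility is that the amyloid genotype, or generalisation after a fairly strong shock, leaves even untreated mice unable to separate similar chambers. This would need to abolish nearly all their discrimination. The mice will be only about three months old, before substantial plaque deposition, and repeated unshocked exposure favours learning the safe chamber, so such a floor is unlikely.

Both groups should therefore freeze little before conditioning, then freeze substantially in the shock chamber and little in the distinct one. As rough illustrations, 50–60% against 10–20% gives a ratio near 0.5–0.7, calculated as (shock − safe)/(shock + safe). With the similar chamber, both groups should initially generalise. Controls should then reduce their safe-chamber freezing to perhaps 25–35%, reaching a ratio around 0.3. Treated mice should have far fewer doublecortin-positive cells and keep freezing at roughly 50–60% in both chambers, with a ratio near zero or improving much more slowly.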